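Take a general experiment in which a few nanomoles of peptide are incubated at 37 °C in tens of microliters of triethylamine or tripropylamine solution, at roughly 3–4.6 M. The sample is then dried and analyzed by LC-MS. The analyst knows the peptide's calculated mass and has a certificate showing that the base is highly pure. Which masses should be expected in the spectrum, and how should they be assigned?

Start from the amounts. With 179 μmol base and 2 nmol peptide, an impurity at about 11 molecules per million already equals the analyte. Even distilled, these amines contain aldehyde, which condenses with peptides and loses water:

Shift = aldehyde mass − 18.0106 Da.

Acetaldehyde (44.0262 Da) in triethylamine gives +26.016 Da. Propionaldehyde (58.0419 Da) in tripropylamine gives +40.031 Da. Both adducts survive workup.

Therefore, search N-termini and lysines for the matching shift, and run a non-amine base at the same pH. Assign a matching peak found only with the amine to the reagent.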